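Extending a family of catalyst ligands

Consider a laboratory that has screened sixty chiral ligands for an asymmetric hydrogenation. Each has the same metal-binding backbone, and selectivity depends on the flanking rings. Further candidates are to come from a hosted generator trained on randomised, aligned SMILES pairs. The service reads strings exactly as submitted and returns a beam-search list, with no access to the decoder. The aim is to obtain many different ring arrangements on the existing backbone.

Submit each ligand with its backbone written first. Generators of this kind appear to conserve the start of a string and modify the remainder, so a default export beginning in a flanking ring puts the backbone at risk. Produce many non-canonical strings from shuffled atom orders, locate the backbone by substructure matching, and select the string that starts there and completes it earliest. Choosing a backbone root alone does not ensure this. Because evidence is limited, submit several ligands in both forms and confirm better backbone retention and recovery of known scaffolds.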